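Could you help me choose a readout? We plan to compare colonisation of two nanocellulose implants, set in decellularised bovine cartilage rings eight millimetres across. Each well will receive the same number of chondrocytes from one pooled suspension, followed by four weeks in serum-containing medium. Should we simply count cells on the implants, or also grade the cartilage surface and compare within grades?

Reply: Comparing cells collected can mislead if one group has more available to collect. In ChIP-seq, for example, sites that yield more starting DNA can seem to bind more protein.

With living explants, the extra supply apparently comes from an eroding articular surface that frees resident chondrocytes, so deteriorating controls can outscore a protective treatment. Results vary among laboratories, which is why anyone using living tissue should check by scoring erosion and implant cells together in each section.

That route needs cells inside the cartilage, however, and your rings are decellularised. However much they wear, they have no chondrocytes to release, and you set the supply equally with your pipette. Take your first option: count the cells on coded sections, summarise each construct once, and compare the two implants directly.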